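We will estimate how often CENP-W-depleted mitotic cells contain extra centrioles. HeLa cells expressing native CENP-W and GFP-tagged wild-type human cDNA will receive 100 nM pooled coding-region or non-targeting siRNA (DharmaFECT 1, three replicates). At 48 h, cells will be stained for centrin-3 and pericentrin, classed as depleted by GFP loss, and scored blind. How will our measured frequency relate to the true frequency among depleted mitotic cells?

Let's start with the label, since we are using one protein to report the loss of another. Could GFP disappear while native CENP-W remains, or the reverse? The pool targets the coding region and the tagged cDNA is wild type, so both messages carry the same target sites and meet the same siRNA dose in each cell. The tag or expression level could shift the rate of loss somewhat. To misclassify many cells, though, one protein would have to persist through roughly two divisions while the other vanished. Centromeric CENP-W is largely renewed each cycle, making so large a mismatch unlikely at 48 hours.

Next we have fixation and permeabilisation, which can dim GFP as well as preserve and open the cells. If that erased the signal, undepleted cells would enter our depleted class and dilute the frequency. But our non-targeting cells receive the same lipid, fixative and washes, so widespread dimming, or a large non-expressing population, would be obvious there as mitoses without green kinetochores.

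The washes also remove some rounded mitotic cells. That matters only if loss depends on centriole number within the depleted group. As a rough illustration, turning a true 20% into 10% would require cells with extra centrioles to be retained less than half as well as the others. Both kinds are rounded and many are delayed in mitosis, so we have little reason to expect that difference with gentle handling.

Our measured frequency should therefore be close to the true frequency among depleted mitotic cells at 48 hours. We count more than four centrin-3 centrioles per cell as extra, using pericentrin to locate the poles, so that split pairs and fragmented pericentriolar material are not counted as additional centrioles.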